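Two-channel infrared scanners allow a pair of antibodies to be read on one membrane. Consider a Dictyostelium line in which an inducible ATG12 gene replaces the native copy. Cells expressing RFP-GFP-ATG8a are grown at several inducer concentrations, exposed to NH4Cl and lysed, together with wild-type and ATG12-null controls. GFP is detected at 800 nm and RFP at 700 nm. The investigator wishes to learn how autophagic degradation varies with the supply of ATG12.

On the merged scan, it is tempting to regard every two-color band as undigested material and to seek a GFP-only product at 27 kDa. Lysosomal processing, however, can remove ATG8a without separating the fluorophores. The product then appears in both channels, just as its precursor does, and a free-GFP measurement stays near zero throughout the induction series.

The two species must therefore be distinguished by mass. Scan from 20 to 100 kDa and locate the precursor at roughly 70 kDa and RFP-GFP at roughly 54 kDa, allowing for linkers. On a duplicate blot, anti-ATG8a should recognize only the larger of these. Take both intensities from the GFP channel, since different antibodies give different signal per molecule. After background subtraction, calculate:

Cleavage index = RFP-GFP / (RFP-GFP + precursor).

Plot this relative measure against inducer concentration, holding the NH4Cl treatment constant.

Evidence for this band pattern is narrow, and other linkers or treatments may release free GFP. Verify that the index is lower in the null control than in wild type. A 27 kDa band enters both terms of the ratio only when it shows the same dependence on autophagy.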